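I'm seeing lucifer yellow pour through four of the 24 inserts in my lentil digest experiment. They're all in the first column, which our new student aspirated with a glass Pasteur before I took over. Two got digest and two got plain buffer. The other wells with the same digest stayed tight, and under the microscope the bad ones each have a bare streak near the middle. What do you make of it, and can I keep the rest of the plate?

Those four were almost certainly scratched by the Pasteur. Bare streaks, a single column and failures in buffer wells all point to mechanical damage rather than the lentil digest. You can keep the rest.

- Exclude all four and record why.
- Check that the other 20, especially any the student also aspirated, look intact and meet your usual lucifer yellow limit, commonly an apparent permeability below about 1 × 10⁻⁶ cm/s.
- Make sure enough buffer controls remain, ideally three, and repeat any comparison left short.

Next time, have the student practise on a spare insert, tilting the plate and removing liquid at the wall with a plastic tip, leaving a little behind. A TEER reading after washing will catch scratches before you spend any digest.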